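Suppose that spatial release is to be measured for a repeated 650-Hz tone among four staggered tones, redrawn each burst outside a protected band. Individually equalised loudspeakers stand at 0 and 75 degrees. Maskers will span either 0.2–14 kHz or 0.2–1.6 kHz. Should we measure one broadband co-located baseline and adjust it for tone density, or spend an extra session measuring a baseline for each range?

Unequal loudspeaker responses might seem the chief hazard, but equalisation deals with them. The weightier matter is that a baseline would be carried between two backgrounds that differ in how closely their elements resemble the target. An energy correction cannot account for a change in how easily the target is picked out, and more confusable neighbours probably keep it from standing apart.

Here the broadband masker leaves many listeners near their quiet thresholds, while the narrow one can mask as strongly as tones placed inside the protected band. The adjusted baseline would therefore be too low. Subtracting the separated threshold from it would understate release, and could make a large benefit disappear.

Spend the extra session. Confining such a masker to three octaves around the signal can raise co-located thresholds by about 20 dB, a provisional figure but far beyond the few decibels that density supplies. Give the staircases that much extra room, and interleave both ranges in the same listeners. Measure quiet thresholds too, to identify anyone with little masking to remove. Then calculate release as co-located minus separated threshold, entirely within each range.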